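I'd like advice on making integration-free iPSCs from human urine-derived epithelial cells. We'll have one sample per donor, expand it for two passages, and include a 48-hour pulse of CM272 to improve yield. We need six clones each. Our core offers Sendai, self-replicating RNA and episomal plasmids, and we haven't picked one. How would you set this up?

Two of those options must continually reproduce their RNA in the cytoplasm. Cells have defences against exactly that, so an otherwise useful additive that activates them can halt factor production altogether.

CM272 turns on interferon response genes in fibroblasts. If your epithelial cells respond likewise, either RNA system might cost you a donor's whole sample.

In fibroblasts, CM272 after Sendai can give zero colonies, probably for this reason, whereas it improves episomal reprogramming. Extending that to your cells or to self-replicating RNA is a precaution, but I'd choose plasmids. Treat after transfection, starting at 200 nM and titrating for lower H3K9me2 with growth preserved, and keep vehicle wells. If you prefer an RNA vector, omit the drug instead of seeding extra wells. Before ever combining them, check whether treatment raises OAS1, MX1 and MX2.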